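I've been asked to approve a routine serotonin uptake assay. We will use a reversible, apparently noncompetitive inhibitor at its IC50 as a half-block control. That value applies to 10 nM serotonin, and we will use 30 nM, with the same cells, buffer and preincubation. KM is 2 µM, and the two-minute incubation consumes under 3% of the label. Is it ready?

Depletion is the obvious concern, but losing under 3% won't distort the rates.

I am also carrying a potency between substrate concentrations. That can fail when added substrate pushes a protein into a shape the inhibitor prefers. Near saturation, this transporter accumulates facing inward, and an apparently noncompetitive compound can become about threefold stronger.

For that to happen, though, an appreciable share of transporters must start cycling. Fractional saturation, [S]/(KM + [S]), goes from about 0.5% to 1.5% here. Nearly all of them remain at rest in both assays, so tripling serotonin gives the inhibitor essentially the same target. I'll approve the plan as written and use the existing IC50.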